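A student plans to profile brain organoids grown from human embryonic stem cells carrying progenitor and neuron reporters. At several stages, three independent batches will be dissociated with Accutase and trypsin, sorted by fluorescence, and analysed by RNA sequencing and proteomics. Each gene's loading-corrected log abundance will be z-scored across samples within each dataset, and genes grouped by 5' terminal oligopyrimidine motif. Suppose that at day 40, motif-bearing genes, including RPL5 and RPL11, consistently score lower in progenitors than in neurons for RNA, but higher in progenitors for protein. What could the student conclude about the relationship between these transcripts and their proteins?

The first thing I would check is whether z-scoring could manufacture this mismatch. For each gene, it subtracts one mean and divides by one positive standard deviation, so it changes the size of the progenitor–neuron difference but cannot reverse its sign. If protein simply followed RNA, both would point the same way. The reversal is therefore present in the loading-corrected abundances, although its size must come from the unscaled log values.

Those abundances reflect each gene's share of the RNA or protein recovered from sorted cells. Dissociation shears off processes, so could neurons merely have lost their ribosomes? That would require preferential loss of ribosomal protein relative to both other proteins and its own transcripts. Most neuronal ribosomes are in the cell body, and progenitors lose processes too, so this is unlikely to explain a consistent reversal.

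Protein abundance also records past synthesis and removal. Ribosomes last for days, young neurons inherit them from progenitors, and unassembled ribosomal proteins are rapidly degraded. Differences in turnover could therefore give the same pattern as differences in translation.

The student can conclude that relative RNA and protein abundances are discordant for these genes at day 40, with more protein per unit of transcript in progenitors than in neurons. This supports cell-type-dependent post-transcriptional regulation. Greater translation of TOP transcripts in progenitors is a plausible explanation, given their control by mTORC1, but establishing it would take polysome profiling or nascent-protein labelling, and attributing it to the motif would take a motif-mutant comparison.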